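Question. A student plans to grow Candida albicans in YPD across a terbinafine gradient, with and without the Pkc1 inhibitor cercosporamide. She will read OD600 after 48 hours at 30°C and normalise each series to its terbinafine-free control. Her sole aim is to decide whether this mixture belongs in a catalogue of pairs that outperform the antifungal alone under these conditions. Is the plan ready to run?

Model answer. Two compounds share a well, and one may blunt the other. That misleads when the mixture's behaviour is used to infer what a protein does. Cercosporamide can fail to enhance terbinafine, possibly through inactivation, even though genetically impairing Pkc1 makes cells hypersensitive. Anyone asking whether Pkc1 supports terbinafine tolerance should therefore use staurosporine, and check compatibility for each new partner drug.

This student, however, asks only how the mixture performs. If its ingredients interfere, it really is a poor mixture, and leaving it out of the catalogue is correct. Changing the inhibitor would answer a different question. She should run the plan as written, with cercosporamide, and list the pair only if it lowers the terbinafine concentration needed to reduce growth by 80%.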